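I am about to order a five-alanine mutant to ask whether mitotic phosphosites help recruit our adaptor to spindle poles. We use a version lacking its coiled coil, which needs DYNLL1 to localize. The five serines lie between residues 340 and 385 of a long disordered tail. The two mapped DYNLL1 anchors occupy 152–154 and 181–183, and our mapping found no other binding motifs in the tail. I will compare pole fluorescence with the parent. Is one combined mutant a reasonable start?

Pole fluorescence reflects recruitment, which alanines can alter by removing phosphates or by changing residues a partner grips. The second explanation arises when substitutions fall within a binding footprint, which for DYNLL1 includes the anchor and about five upstream residues. Your nearest serine is more than 150 residues beyond either anchor, so both footprints remain intact.

Go ahead and change all five together. Compare mutant and parent at matched expression and mitotic stage. Normal recruitment means these sites are dispensable for this readout. If recruitment falls, subdivide the five to find which matter.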